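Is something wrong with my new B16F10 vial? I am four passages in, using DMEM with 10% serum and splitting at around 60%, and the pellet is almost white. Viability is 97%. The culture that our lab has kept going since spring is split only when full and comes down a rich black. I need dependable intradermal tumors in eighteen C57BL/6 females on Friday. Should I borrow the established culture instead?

Keep your own cells. An off-white pellet is what you want from sparsely grown B16F10. Letting dishes fill produces the heavily pigmented, branched cells in which tumor formation falls off, probably because they are more differentiated and divide more slowly. Your lab should retire the spring culture and rethaw, however good its live count is.

Between now and Friday, your priority is to avoid 80% confluence, roughly 6 × 10^6 cells on a 10 cm plate. Plating 1.5 × 10^6 can take you there by the next day, so spread the fifth passage thinly over several plates and inspect them daily.

On Friday, proceed if the pellet remains pale and viability is at least 95%. Chill the cells on ice and inject 2 × 10^5 within an hour, using pink-skinned mice of seven to nine weeks. Each bleb should travel with the skin.

Only one laboratory's evidence lies behind the color guidance, so verify it on day 4, when seventeen or more of your mice should have tumors over 2 mm.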